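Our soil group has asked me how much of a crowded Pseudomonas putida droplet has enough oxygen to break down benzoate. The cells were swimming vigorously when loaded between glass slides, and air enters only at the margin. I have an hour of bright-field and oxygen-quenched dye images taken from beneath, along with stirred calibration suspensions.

If central cells run out of oxygen and sink, their sediment will dim the dye and make me overestimate the aerobic area. Stirred standards cannot reproduce that layer. So I will outline the dense core in every bright-field frame, confirm that swimming has stopped there, and label it inferred anoxic. I will convert only the motile shell, using c/c_sat = (F₀/F − 1)/(F₀ − 1) if quenching is linear. F and F₀ are the background-corrected sample and anoxic intensities relative to air saturation. Oxygen should approach zero at my outline.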